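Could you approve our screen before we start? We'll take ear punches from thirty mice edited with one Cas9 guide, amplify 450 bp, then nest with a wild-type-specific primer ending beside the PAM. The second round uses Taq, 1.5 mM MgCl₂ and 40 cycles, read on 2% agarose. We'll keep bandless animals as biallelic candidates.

You're counting on a tiny change to stop a reaction completely. Such changes often leave a trickle of activity, which multiplication makes large. In one mouse line, a supposedly drug-dependent gene switch fires in the untreated thymus, and if it unleashes cell division, the overgrowth kills.

Your trickle is mismatched priming, and PCR multiplies it. Small indels can give bands at 1.5 mM MgCl₂, so you could discard true biallelic mutants.

Labs disagree on whether hotter annealing cures this, so first test wild type and known mutants, including one-base indels. Run an annealing gradient including Tm +4 °C, and titrate MgCl₂ from 0.75 to 1.5 mM, stepping finely through 0.8–1.0. Screen where wild type amplifies in three repeats and mutants stay blank, then sequence candidates.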